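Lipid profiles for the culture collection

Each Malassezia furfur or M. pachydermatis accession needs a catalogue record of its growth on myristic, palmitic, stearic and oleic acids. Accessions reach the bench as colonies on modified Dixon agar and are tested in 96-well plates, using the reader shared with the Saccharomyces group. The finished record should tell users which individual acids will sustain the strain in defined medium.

1. **Use Tergitol NP-40 at a final 1% as the carrier.** It gives efficient growth with palmitic or oleic acid and cannot sustain cells itself. Do not borrow the Saccharomyces group's Brij-58. Starved Malassezia will not grow in it even with 1 mM of either acid, and reducing the detergent does not rescue growth. Nonidet P-40 is a different product and should not be ordered instead.

2. **Confirm the carrier for each accession.** Follow the steps below with each detergent, both alone and with palmitic acid, because the evidence extends to just one strain of each species.

3. **Pick colonies into plain water.** Tween supplies mixed fatty acids and would confuse the profile.

4. **Starve the suspension for three days.** Shake about 5 million cells per ml at 33°C in minimal medium lacking lipid and detergent. This depletes carried-over lipid, a possible source of the weak growth once credited to Brij media. Expect to lose about a quarter of the cells. Never treat Saccharomyces synthase mutants this way, as they die within hours.

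5. **Make stocks of 5–10 mM acid in 10% Tergitol.** Dissolve with warmth and filter. Rewarm saturated stocks before pipetting so that the full dose is delivered.

6. **Combine 15 µl of stock, 15 µl of cells and 120 µl of minimal medium.** This dilutes both tenfold. Record OD600 every hour for 72 hours, shaking at 33°C.

7. **Subtract each supplement's cell-free blank and inspect the wells microscopically.** Saturated chains of 16 or more carbons can form aggregates that scatter light.

8. **Check controls before filing.** Tergitol alone should remain clear, palmitic acid should roughly match oleic acid, and Tergitol with 2 g/l ox bile should exceed them. Regrowth in Dixon medium in about a day shows that the inoculum is alive, making the carrier the first suspect if palmitic acid fails.

9. **Record negatives as applying to the free acid.** Myristate performs poorly in that form but reportedly works when supplied as a phospholipid.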